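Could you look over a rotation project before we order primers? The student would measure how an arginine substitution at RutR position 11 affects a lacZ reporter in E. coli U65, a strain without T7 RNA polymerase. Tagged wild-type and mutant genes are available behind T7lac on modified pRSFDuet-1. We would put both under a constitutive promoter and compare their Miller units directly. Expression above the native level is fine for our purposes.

Swapping the promoter is the natural first move, but it could be needless, and a shared promoter does not ensure equal protein. In U65, your modified plasmid yields above-native RutR that responds to IPTG dose. Substitutions at position 11 lower the protein level there, which a reporter alone could mistake for reduced activity.

Have the student grow both constructs at 0, 3, 10, 100 and 1000 µM IPTG, harvest at OD600 0.6, and immunoblot them beside an empty vector, normalizing to total protein. Keep the plasmids if they give enough RutR at a usable dose.

Next, hold the mutant at 1 mM and titrate wild type at 0, 3, 5, 10 and 15 µM. Only the blot can tell you whether this particular pair will match. Measure Miller units at the doses giving similar bands, with empty-vector cultures at both doses to expose any effect of IPTG itself.

Order primers only if the levels are unsuitable or no pairing matches, and otherwise begin the reporter assays with the plasmids you have.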